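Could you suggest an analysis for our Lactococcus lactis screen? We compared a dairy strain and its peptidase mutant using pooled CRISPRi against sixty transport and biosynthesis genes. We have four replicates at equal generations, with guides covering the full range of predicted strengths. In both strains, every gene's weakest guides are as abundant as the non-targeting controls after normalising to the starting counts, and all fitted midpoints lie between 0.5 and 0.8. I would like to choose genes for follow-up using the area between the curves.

A quick area ranking can overlook genes so sensitive that even weak guides deplete them heavily. Both curves then lie mostly on the fitness floor, and one must also compare fitted fitness at zero strength and take the union of the hits. Your weakest guides behave like controls in both strains, and your curves fall well inside the measured range. That problem is absent, so go ahead with area.

Use log2 fold changes relative to non-targeting guides, with strength scaled from 0 to 1. For each gene, average the fitted mutant curve minus the fitted parent curve over that range. A negative value means knockdown costs the peptidase mutant more.

Obtain 95% intervals with a paired bootstrap that includes variation among your four replicates, and control false discoveries across genes. Plot mean fitted fitness in one strain against the other to check for a global shift. Then choose the largest well-supported differences and retest them individually, using non-targeting controls and guides from the strengths where the curves separate.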